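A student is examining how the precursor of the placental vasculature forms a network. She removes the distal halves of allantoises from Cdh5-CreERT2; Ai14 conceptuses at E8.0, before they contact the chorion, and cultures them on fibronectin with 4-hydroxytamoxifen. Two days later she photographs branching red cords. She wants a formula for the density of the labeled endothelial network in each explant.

Red structures arise from Cre-expressing cells and their descendants. In an E12.5 labyrinth pulsed at E10.5, the signal is therefore endothelium plus blood progeny plus trophoblast. That last term comes from sinusoidal giant cells and MCT1-positive syncytiotrophoblast I beside maternal blood, with MCT4-positive layer II remaining unlabeled.

An allantois removed before chorionic contact carries no trophoblast, so here that term is zero. Discarding isolated round cells leaves the endothelial cords. She can threshold and skeletonize them as usual, and calculate labeled network density as total red cord length divided by explant area.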